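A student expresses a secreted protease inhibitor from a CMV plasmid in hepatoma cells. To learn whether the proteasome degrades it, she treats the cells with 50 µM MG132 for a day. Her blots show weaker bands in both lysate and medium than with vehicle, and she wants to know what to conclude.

Protein abundance depends on mRNA supply, which a constitutive promoter does not guarantee.

**Why might both bands weaken?** Prolonged, high-dose MG132 can deplete the transcript, lowering protein severalfold despite blocked degradation. Evidence is limited, so check your own cells.

**What should she measure?** She needs RT-qPCR on matching DNase-treated RNA, with stable references and controls without reverse transcriptase. Fold change is 2^(−ΔΔCt).

**What if the mRNA also fell?** The blot neither establishes nor excludes proteasomal degradation. She should run a short chase at a dose that preserves transcript and viability.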